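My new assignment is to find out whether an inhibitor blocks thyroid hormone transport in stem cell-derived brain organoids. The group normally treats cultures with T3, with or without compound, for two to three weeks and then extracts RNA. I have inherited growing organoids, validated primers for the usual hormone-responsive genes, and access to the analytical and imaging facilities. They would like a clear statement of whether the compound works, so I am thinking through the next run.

A quick verdict based on falling gene expression could reject a working inhibitor. Under chronic T3, blocking MCT8 with silychristin can leave HR, KLF9 and DIO3 higher than T3 alone does. I cannot treat a rise as proof either, because the deiodinase inhibitor iopanoic acid produces one too. Other transporters may keep supplying hormone, but the increase is unexplained. Shortening treatment to two or three days tends to give flat or erratic changes.

What I need to know is whether the tissue removes less T3 from its medium.

First, I will set up vehicle, T3 alone, T3 without organoids, and T3 with each of my compound, 100 µM silychristin and 30 µM iopanoic acid. T3 will be 20 nM, and the inhibitors get a 24-hour head start before chronic co-exposure.

Next, with six to ten organoids per 4 mL, I will collect medium for LC-MS/MS 48 hours after the last complete change. My main number is depletion, 1 − (T3 with organoids / T3 without). I expect roughly 0.8 without inhibitor and something like 0.3 to 0.4 with the references. I will set cutoffs from pilots in our line, reject runs where the positive control fails, and check size and apoptosis so that lost tissue does not pass for inhibition.

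Then I will measure 3,3′-T2 and its product 3′-T1 and take T2 / (T2 + T1). Reduced depletion with an unchanged share favours a transport block, whereas a share near one favours a deiodinase block. I will also compare total metabolites with the missing T3, remembering that a quarter to a half may go unaccounted for after short exposures.

Finally, qPCR and SOX2 staining will provide support. Inhibitors should blunt the T3-driven decline in the fraction of SOX2-positive nuclei, which bulk RNA can miss.

The evidence is from a single laboratory, and off-target effects remain possible. With lower doses, T4, a knockout or a barrier model, I would recheck every direction using controls.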